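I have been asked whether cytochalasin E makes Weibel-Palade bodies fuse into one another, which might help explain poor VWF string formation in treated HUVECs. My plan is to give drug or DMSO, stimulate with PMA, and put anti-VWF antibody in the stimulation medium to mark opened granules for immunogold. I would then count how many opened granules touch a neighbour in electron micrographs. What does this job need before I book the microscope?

The antibody has to move to after fixation. In PMA-stimulated HUVECs, cytochalasin E plus anti-VWF in the medium takes contacts from around one fused granule in ten to around one in two. The drug by itself gives no rise, and antibody by itself gives only a small one. My DMSO control would look reassuring, and I would blame the drug for something that takes both. Antibody alone also prevents strings from forming, so it would spoil the very thing I want to explain.

I will give 1 µM cytochalasin E or DMSO for 15 minutes, and keep it present through 10 minutes of 100 ng/ml PMA. The media must match in pH, since pH 5.5 raises contacts without any actin drug. Then I will fix, label external VWF with antibody and 10 nm gold, and score coded serial sections. That counts touching granules and may miss emptied ones, so any rise would need live imaging before I called it merging.

Both the string assay and the microscopy dishes will be stimulated without antibody.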